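A hasty analyst, finding little glucose after digesting a coarse cellulose powder, might decide that it contains less cellulose than claimed. Yet the customary hour in strong acid leaves some grades partly undissolved, probably because acid soaks slowly into their tightly packed particles. Milling and longer swelling recover more.

A cell biologist can likewise see no lipid pass between cells separated by a fine membrane, and infer that they must touch. Unfiltered medium from the donor cells may nevertheless transfer it, possibly because the membrane was stopping large carriers.

The physical details differ, but both readings treat a weak response as informative without establishing that the participants ever met. Apply this to a worked case.

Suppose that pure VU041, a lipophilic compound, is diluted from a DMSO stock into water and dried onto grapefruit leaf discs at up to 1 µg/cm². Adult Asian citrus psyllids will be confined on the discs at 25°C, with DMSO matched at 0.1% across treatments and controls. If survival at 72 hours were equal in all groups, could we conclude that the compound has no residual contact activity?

The compound must travel, like the acid or the lipid, and the waxy surfaces of leaf and insect lie on its route, like the packed particle or the membrane. Equal survival would therefore count only against this preparation. Calling the molecule inactive could throw away a useful insecticide.

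Unlike those obstacles, the cuticle cannot be milled or left out of a contact test. What works for VU041 is a trace of nonionic surfactant, probably by improving spreading and uptake. Micrograms per square centimetre can fail without it, while far smaller deposits are toxic with it.

Before trying heavier deposits or a different solvent, dilute the stock into water containing 0.01% Tween-80 for all doses and controls, keeping DMSO at 0.1%. Run matched doses without Tween against their own control. Score intoxication and death separately at 24, 48 and 72 hours, since even a well-delivered residue may take two days to kill.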